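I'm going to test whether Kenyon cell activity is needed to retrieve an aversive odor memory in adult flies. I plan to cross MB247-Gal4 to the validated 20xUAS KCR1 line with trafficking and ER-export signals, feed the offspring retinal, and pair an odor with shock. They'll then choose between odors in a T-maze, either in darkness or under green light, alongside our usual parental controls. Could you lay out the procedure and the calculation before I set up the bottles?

Go ahead with that cross. Impaired behavior before activation is a concern with 20xUAS Aion carrying these signals in larval nociceptive circuitry, which is why that construct is best started at 5xUAS. You have the validated 20xUAS KCR1 line, which leaves unlit olfactory memory intact with your driver. The loss of about a quarter of developing animals applies to pan-neuronal KCR1 expression, whereas you are targeting the mushroom body. Your usual design will do.

1. Set up the experimental and parental control crosses together, and rear them under the same conditions.

2. Collect age-matched adults and give every group your standard retinal food, keeping the vials dark.

3. Train without green light. Present one odor with shock, clear the tube with air, and present the second odor without shock.

4. Train a separate batch with the odors' roles reversed, so that any innate preference cancels out.

5. After a fixed retention interval, move the flies to the choice point. Test half the batches in darkness and half under green light. Keep the light on throughout the choice period, and confine it to that period so that the manipulation targets retrieval.

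6. Count the flies in each arm. Subtract the number choosing the shocked odor from the number choosing the other odor, and divide by the total. Average the two reciprocal batches to obtain one performance index, which counts as one replicate.

7. Repeat with independent batches, interleaving genotypes and lighting conditions across days.

8. For each genotype, subtract the mean dark index from the mean lit index. Compare the experimental change with the changes in the parental controls, and give confidence intervals.

Set up the bottles with the stock you have, and report any additional drop in the experimental flies as the effect of inhibiting these Kenyon cells during retrieval.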